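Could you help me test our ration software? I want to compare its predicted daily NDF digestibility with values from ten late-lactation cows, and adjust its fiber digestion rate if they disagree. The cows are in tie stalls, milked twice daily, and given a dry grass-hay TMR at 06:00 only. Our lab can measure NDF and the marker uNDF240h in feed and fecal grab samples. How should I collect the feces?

Your software predicts a daily average, whereas a grab sample describes a moment. Whenever snapshots of something cyclical are used to calibrate a model, the choice of moment can become built into its parameters, because the resulting offset looks like a consistent fault in the predictions.

Here the cyclical quantity is fecal marker concentration, which probably reflects uneven movement of digesta with eating and rumination. It swings proportionally more than fecal NDF, so it carries calculated digestibility with it. Breakfast-time collections could persuade you to lower a perfectly good digestion rate, and evening collections to raise it.

With a dry TMR delivered each morning, expect the lowest marker and digestibility values in the first four hours and roughly the highest at hour 12. A sample at hour 8, your 14:00, should come closer to the daily mean, as should the average of hours 12 and 24. Collect for three days. Since those timings rest on little evidence, also sample several cows every three hours around the clock, pooling equal dry weights by cow. If your shortcut consistently falls on one side of those composites, move its time before adjusting the software.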